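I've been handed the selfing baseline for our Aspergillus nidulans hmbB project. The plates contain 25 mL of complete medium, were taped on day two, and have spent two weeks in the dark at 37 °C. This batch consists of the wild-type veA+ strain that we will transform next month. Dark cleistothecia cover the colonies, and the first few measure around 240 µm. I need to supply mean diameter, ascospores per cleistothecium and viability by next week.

A quick score from taped plates would badly understate fertility if these were hmbB deletions. Those need deep, unsealed agar to make normal-sized bodies, which appear at the colony edge and fill over four to six weeks. But this batch is wild type, with hmbB intact, and wild type fruits well under tape. The diameters fit that too. I have no reason to repour or wait. I'll clean and measure ten cleistothecia, crush and count each, plate dilutions, and calculate percentage viability as 100 × colonies / ascospores plated.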